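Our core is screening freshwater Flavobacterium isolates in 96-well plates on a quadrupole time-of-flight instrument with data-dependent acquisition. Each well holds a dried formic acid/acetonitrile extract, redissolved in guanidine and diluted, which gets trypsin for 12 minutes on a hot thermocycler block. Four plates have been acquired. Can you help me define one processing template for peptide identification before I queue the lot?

Build the template around five missed cleavages, then tune it on a handful of wells. A thermocycler and a time-of-flight analyzer leave the underlying problem unchanged: minutes of hot digestion in guanidine can produce mostly unfinished peptides. A template capped at two could lose half or more of your attainable identifications without any sign in its output.

For wells drawn from each plate, plot neutral mass, M = z × (m/z − 1.0073), using the complete MS/MS precursor list before any identification filter. Substantial numbers over 3,000 Da suggest incomplete cleavage. Set the upper mass near 6,000 Da, and stretch the length and charge windows to fit.

Next, process those wells with caps of two, three, four and five, always at 1% false discovery rate and with otherwise matching parameters. Add higher caps while the yield keeps improving. The gain is not established for your hardware, so this comparison matters. Inspect the extra hits for retained cleavage sites, convincing isotope patterns and clear separation from decoys. Then lock in the lowest cap giving nearly the full yield for all four plates.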